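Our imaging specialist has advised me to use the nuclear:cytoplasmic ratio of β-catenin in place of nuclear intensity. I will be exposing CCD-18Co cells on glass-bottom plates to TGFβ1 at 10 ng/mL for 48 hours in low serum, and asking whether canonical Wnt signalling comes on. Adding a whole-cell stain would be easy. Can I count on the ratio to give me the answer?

You can count on it to cancel a proportional rise across the cell, but a claim of activation also needs a transcriptional readout. In CCD-18Co, APC knockdown and TGFβ both make nuclei brighter, so intensity confuses them. The ratio separates them: it climbs with APC knockdown, which activates the pathway, and dips slightly with TGFβ, which builds up protein without canonical transcription. Not every lab gets that TGFβ result, so verify it on your plates.

Take cytoplasm as the cell outline minus the DAPI outline, obtain backgrounds from secondary-only wells, and calculate:

(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)

Pair treated and vehicle wells by experiment, and report both intensities beside the ratio. Include APC and non-targeting siRNA wells at 48 hours. Measure AXIN2 mRNA at 6 and 48 hours, with 5 µM CHIR-99021 in the same serum as its control.

Troubleshoot if either control fails. If TGFβ induces AXIN2, activation is likely regardless of the ratio, so confirm with TOP/FOP. If only the intensities rise, conclude that β-catenin accumulated without detectable canonical activation.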